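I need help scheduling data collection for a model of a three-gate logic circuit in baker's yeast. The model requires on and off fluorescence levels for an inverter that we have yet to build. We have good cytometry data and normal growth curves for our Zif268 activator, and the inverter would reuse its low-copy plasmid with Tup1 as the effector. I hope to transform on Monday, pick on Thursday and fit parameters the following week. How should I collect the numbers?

The usual shortcut is to reuse the activator's binding domain, but its good growth does not carry over to a repressor. Zif268–Tup1 can leave you with nothing to pick after a week, even with moderate expression from a low-copy plasmid. The likely reason is that its short site occurs throughout the genome, bringing Tup1 to genes the cell needs. You would then have no inverter to fit.

Build the gate as TetR, an SV40 nuclear localisation linker and Tup1, expressed from the HAC1 promoter. Put four tet operators in the output promoter. TetR's longer recognition site should let you repress the output and still pick on Thursday. The evidence on growth is qualitative, so confirm this in your final circuit strain beside an empty-vector control.

Take the on level from the modified promoter without repressor, and the off level from cells carrying the fusion. Use single-cell distributions, because a small bright minority can inflate the mean. Check that 50 µM tetracycline restores expression throughout the population, and then fit your model.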